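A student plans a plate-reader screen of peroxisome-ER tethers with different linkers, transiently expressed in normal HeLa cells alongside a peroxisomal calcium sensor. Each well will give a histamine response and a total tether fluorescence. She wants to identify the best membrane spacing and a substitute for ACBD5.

1. Why does the usual ranking by response per unit of tether fluorescence fall short? Total fluorescence hides location. Linkers can change targeting and peroxisome position, although the evidence is qualitative.

2. What should she check? She should image every variant against a peroxisome marker, with the sensor co-expressed, comparing targeting and position in similarly bright cells.

3. How should she pick a substitute? Enhancement can occur without detectable rescue. She should run the variants and a non-bridging control under control and ACBD5 siRNA, test the tether-by-depletion interaction across independent transfections, and choose on rescue of the ER-release rise.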